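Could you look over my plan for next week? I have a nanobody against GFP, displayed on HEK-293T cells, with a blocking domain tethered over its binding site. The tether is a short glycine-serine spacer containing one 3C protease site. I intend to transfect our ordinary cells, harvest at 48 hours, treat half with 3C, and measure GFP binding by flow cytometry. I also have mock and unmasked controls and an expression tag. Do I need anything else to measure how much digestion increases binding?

Go ahead with your ordinary cells. The host becomes a concern with linkers broadly cleavable by matrix metalloproteinases (MMPs), because HEK-293T expresses MMP-2, -11, -15, -16 and -17. Such constructs can emerge almost fully activated, and marimastat only reduces the background that deleting all five genes removes. Your tether needs 3C, which these cells lack, so neither measure is needed.

Normalize binding to expression, subtract mock, and compare digested with undigested cells. Experience with host cleavage varies between labs, so check your undigested baseline against mock as you normally would.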